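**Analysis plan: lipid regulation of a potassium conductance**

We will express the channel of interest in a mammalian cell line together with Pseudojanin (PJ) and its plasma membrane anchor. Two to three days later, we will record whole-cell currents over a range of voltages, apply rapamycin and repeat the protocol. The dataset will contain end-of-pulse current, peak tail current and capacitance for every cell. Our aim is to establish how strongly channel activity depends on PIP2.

These recordings come from cells that have already spent days with a working phosphatase. Even unrecruited, PJ plus anchor can remove almost all of a highly PIP2-sensitive current, so normalising within cells could make a sensitive channel appear indifferent. Because this varies among channels and laboratories, we will measure it first.

Groups will comprise channel only, phosphatase-dead PJ plus anchor, PJ plus anchor, and PJ alone, with 10–25 cells each. Inclusion will depend on fluorescence and recording quality, never on current size.

The primary outcome will use currents recorded without rapamycin, two minutes after break-in, and divided by capacitance. At each voltage:

Basal inhibition = 1 − (mean test density / mean dead-control density).

Channel-only cells will provide the reference for dead PJ and PJ alone. Comparing PJ with and without anchor will estimate the anchor's contribution.

If baselines agree, we will compare after/before ratios with time-matched dead controls. Otherwise, we will report the deficit and restrict conclusions about rapamycin to the current that remained.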